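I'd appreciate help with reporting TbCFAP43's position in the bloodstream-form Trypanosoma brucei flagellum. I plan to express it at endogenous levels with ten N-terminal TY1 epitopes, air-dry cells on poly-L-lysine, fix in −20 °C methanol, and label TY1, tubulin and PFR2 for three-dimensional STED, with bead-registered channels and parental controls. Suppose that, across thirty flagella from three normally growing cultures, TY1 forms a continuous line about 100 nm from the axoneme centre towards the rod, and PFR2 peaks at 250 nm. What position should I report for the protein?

If this position proved wrong despite clean parental controls and good bead registration, I would look first at the tag, since neither control tests whether it misdirects the protein. But failed import or docking should give signal in the cell body, at the flagellar base, or in diffuse patches. To mislead me here, the tag would have to create a new, continuous docking site along just one side of the axoneme at endogenous expression. That seems very unlikely.

Next I would suspect drying and methanol, which can distort a flagellum without affecting the beads. I have an internal ruler, though. The doublets lie roughly 90–100 nm from the centre, and I would expect the rod's middle at roughly 200–250 nm. PFR2 at 250 nm argues against gross shrinkage. Antibodies and the tag add perhaps 20 nm of uncertainty, far short of the 150 nm between the peaks.

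I would therefore report that N-terminally tagged TbCFAP43 runs along the rod-facing periphery of the axoneme, about 100 nm from its centre, at the level of the outer doublets and about 150 nm inward of the PFR2 peak. That is the side bearing doublets 4–7, although these measurements don't identify an individual doublet.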